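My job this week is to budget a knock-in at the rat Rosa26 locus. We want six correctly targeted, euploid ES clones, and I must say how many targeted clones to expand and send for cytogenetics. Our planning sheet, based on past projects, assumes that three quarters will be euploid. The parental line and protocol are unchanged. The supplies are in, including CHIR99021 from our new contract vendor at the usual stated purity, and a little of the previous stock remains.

Ordinarily I would divide six by 0.75 and budget eight clones plus spares, but that fraction belongs to the previous inhibitor. Another vendor's CHIR99021 can double aneuploidy or worse in roughly three passages without looking any different in the dish. I might need up to about three times as many clones.

Before targeting, I will divide one karyotyped vial between the two products, leaving everything else frozen. After at least three two-day passages, I will have about 55 G-banded spreads per culture scored blind. With euploid fractions p and spread counts n, the drop is p_old − p_new, give or take 1.96 × √[p_old(1 − p_old)/n_old + p_new(1 − p_new)/n_new].

I will accept the new product only if it meets our injection threshold and that interval rules out a loss we cannot afford. An unclear answer means more spreads, and failure means reordering the old product.

Then I will budget 6/p clones plus spares, using the fresh fraction for whichever product we choose. That assumes clones mirror the bulk culture, which is uncertain, so each still gets karyotyped before injection.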